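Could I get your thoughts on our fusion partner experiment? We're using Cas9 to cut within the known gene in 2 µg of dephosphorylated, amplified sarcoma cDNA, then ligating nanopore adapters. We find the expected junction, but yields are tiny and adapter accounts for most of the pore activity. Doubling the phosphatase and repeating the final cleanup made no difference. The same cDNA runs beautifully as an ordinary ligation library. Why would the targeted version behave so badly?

I think adapter is ligating by just one strand to your background cDNA. Phosphatase removes 5′ phosphates, but the 3′ hydroxyls can still be A-tailed and joined to the adapter's phosphorylated strand. The motor-bearing strand stays unjoined, so the pore reads adapter and nothing more. Extra phosphatase cannot prevent this, and cleanup retains the adapter along with the cDNA. In an ordinary library, end preparation phosphorylates the ends and both strands ligate.

Short DNA makes this much worse. At an average of 1.5 kb, 2 µg has about 4 pmol of ends, twenty times more than the same mass of 30 kb genomic DNA. Target scarcity probably compounds it, since a transcript at 100 copies per million supplies only about 0.2 fmol. Even perfect chemistry would then leave most pores empty.

Count reads from the known gene in your ordinary library to estimate how much target you have. You may find enough junction reads there to answer the question already. Poor cutting is less likely, but qPCR across the site before and after Cas9 will show whether you need another guide. Also confirm that you use Short Fragment Buffer, because Long Fragment Buffer would deplete your cut products.

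To keep Cas9, block the 3′ ends first. Incubate your 2 µg with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer for two hours at 37 °C. Inactivate at 75 °C for 20 minutes, bead-purify, dephosphorylate and cut. Cas9 stays bound and shields one cut end, so digest it with a thermolabile protease and heat-inactivate before tailing. Compare blocked and unblocked aliquots on a washed flow cell. Adapter should nearly vanish if blocking is complete, although total yield from one gene may stay small.

For finding partners, though, I would switch to anchored PCR. Pair a primer in a retained exon, pointing toward the junction, with the appropriate universal cDNA end primer. Start with about 10 ng and 15 to 20 cycles, follow with a short nested round, and make an ordinary ligation library. Include a fusion-negative control and confirm new junctions by independent RT-PCR, since amplification creates chimeras. Hybridization capture is better for many genes or widely varying breakpoints.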